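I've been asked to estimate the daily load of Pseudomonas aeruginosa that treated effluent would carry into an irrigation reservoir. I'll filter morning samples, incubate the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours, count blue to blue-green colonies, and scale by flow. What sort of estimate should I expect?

I would be accepting only what matches a standard picture, with no test of the rest. That loses every real case of a different type. Drug modellers risk this when they keep only protein models that bind a molecule in its familiar orientation, although an odd one can screen best, possibly by suiting other compounds.

My standard picture is blue, so I expect too low a load, which would flatter the effluent. On this agar most true effluent colonies are brownish, and the plain blue or green ones are mostly other bacteria.

I'll include brown and mixed shades, then restreak every presumptive directly on the same agar, eight per plate, under the same incubation. About a quarter should drop out, with almost no P. aeruginosa among them. I'll calculate the load from those regrowing blue, green or brown.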